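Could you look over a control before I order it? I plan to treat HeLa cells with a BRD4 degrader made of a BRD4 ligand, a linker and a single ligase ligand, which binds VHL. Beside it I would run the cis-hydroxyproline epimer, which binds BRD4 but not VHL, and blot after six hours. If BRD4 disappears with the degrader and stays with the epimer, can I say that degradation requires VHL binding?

Yes, that is the right control and the right reading.

Epimers become misleading when a degrader recruits a second ligase and you want to know how much each contributes. AB3067, for example, recruits both VHL and CRBN. In HEK293 cells its epimer degrades BRD4 more potently than the parent does, working through CRBN, even though deleting VHL weakens the parent by tens of times. For such compounds, you measure VHL's contribution with the unchanged molecule in wild-type and knockout cells.

Your molecule has one ligase ligand. Once that is disabled, no second arm can carry on degrading BRD4 and hide the loss. You are also asking only whether VHL binding is needed, which is the question an epimer is made for.

Treat the cells with degrader and epimer at the same concentrations, include a vehicle lane, and normalize BRD4 to your loading control. If only the degrader removes the band, report that degradation requires VHL binding. Order the epimer and run the blot as planned.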